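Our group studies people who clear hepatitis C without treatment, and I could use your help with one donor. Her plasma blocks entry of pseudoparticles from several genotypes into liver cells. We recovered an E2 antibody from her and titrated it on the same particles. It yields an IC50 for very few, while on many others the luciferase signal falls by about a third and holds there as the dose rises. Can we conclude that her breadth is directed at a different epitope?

You cannot conclude that yet. Your antibody appears to block only a fraction of each particle population. IC50 records this as resistance, and higher doses will not fix it. I would rescore the entire panel at 20% absolute inhibition.

First, fit y = T/[1 + (m/c)^h], where c is concentration, m is the midpoint and h is the slope, letting the plateau T vary. For T above 20, calculate IC20 = m × [20/(T − 20)]^(1/h). A sensitive isolate must reach 20% within the tested range, reproducibly and dose-dependently.

Second, test the threshold, which has only limited support from HIV work. On identical particles at identical doses, an irrelevant antibody should give no IC20, and weak neutralizers should not look broad. If noise crosses 20%, move the threshold above the scatter. Never adjust it to improve the plasma match.

Third, compare sensitivity calls and correlate IC20 with plasma ID50 by Spearman's method, tying resistant isolates as least potent. Good overlap and a strong negative correlation favor a shared epitope, which existing epitope mutants can help confirm.

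Report maximum inhibition and breadth at IC20, IC50 and IC80. Even with a match, something more effective, possibly a lineage relative, must supply the plasma ID50.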